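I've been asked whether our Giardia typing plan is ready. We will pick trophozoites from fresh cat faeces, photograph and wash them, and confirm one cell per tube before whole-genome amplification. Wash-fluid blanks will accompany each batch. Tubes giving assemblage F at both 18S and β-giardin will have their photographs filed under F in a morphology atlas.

Stray DNA is the obvious danger with so little template, but the blanks should expose it.

I pause instead at one PCR vouching for another. Tests with a common preference can overlook the same thing and still match. With whole faecal extracts, these two often miss assemblage B, probably because another assemblage amplifies more readily. Two clean F sequences therefore leave a cat's zoonotic status undetermined until an assay that can reveal B has worked.

For that to happen, though, different assemblages must share a tube. Each of ours holds one washed cell, so there is no co-infecting organism to be outcompeted, and the label describes only that cell. I'll approve the plan as written: sequence both loci and file the concordant cells under F.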